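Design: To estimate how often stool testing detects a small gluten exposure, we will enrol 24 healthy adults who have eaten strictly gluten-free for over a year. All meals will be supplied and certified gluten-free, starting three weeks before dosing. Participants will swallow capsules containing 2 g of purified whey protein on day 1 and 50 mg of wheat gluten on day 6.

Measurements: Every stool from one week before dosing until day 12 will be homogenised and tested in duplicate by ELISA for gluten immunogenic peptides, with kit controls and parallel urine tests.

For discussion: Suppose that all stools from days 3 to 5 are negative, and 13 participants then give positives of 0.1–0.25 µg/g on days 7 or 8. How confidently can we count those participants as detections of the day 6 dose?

Values of 0.1 to 0.25 µg/g lie near the lower limit of these assays, and our dose is far below the several grams in an ordinary diet. At that scale, the supplied food could matter. Certification generally allows up to 20 mg of gluten per kilogram, so half a kilogram of food at the limit would deliver 10 mg, a fifth of our challenge.

However, the negative stools on days 3 to 5 test that background directly, in the same people eating the same supplied diet. With roughly one stool a day, we would have about 70 negatives followed by positives in 13 of 24 people within two days. Steady trace intake, assay noise or interference from stool should scatter positives across both periods. Private dietary lapses might explain one or two participants, but would hardly coincide in 13.

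Gluten eaten before enrolment should have cleared long before the end of three weeks on supplied meals. The whey is also an unconvincing source. Even if it were contaminated or cross-reactive, it would have to remain invisible through day 5 and then emerge six or seven days after swallowing in over half the group. By contrast, appearance one or two days after the gluten fits normal gut transit, and low concentrations are what we would expect from 50 mg. Negative urine tests would not count against this, because so small a dose could easily be missed in urine.

The one alternative that could reproduce the timing is a contaminated food served to everyone around day 6. That is unlikely with certified meals, and we can largely remove it by serving the same menus from the same lots throughout the sampling period.

With that arranged, we can count the 13 as detections with high confidence, using the kit's positivity threshold, although any single borderline result is less certain than the group pattern. That gives a detection rate of about 54% on days 7 and 8, with a 95% interval of roughly 35 to 72%. Our main uncertainty would come from having only 24 participants.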